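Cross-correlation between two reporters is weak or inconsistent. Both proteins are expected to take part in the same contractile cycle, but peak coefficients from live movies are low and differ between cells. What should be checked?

First check that each reporter oscillates above noise on its own, because one noisy trace pulls the coefficient down however tight the coupling. Plot raw traces and autocorrelations for about ten cells, then work through these causes:

- The region may dilute the signal. Whole-cell means hide redistribution, as with myosin phosphatase in Drosophila follicle cells, and mix junctional and medial pools. Even with junctions excluded, local gains can cancel against nearby losses. In a shallow projection, measure a small region on the contracting patch, placed using the stronger reporter alone, and compare it with the whole-cell mean.
- Slow trends may dominate. Subtract background, correct drift and bleaching, and detrend with a window of about three periods.
- Sampling may be inadequate. Aim for at least ten frames per cycle and five cycles, with the channels acquired close together.
- The proteins may peak at different times. Search lags of at least half a period each way, and compare individual cells before averaging.
- Some cells may pulse only intermittently. Select active intervals using the stronger reporter alone, so that you don't select for agreement.

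If the coefficient rises with cell brightness, noise is the likely limit, and binning or longer exposures should help. Pair traces from different cells to establish chance correlation, and use single-label samples to exclude bleed-through at zero lag.

Should the correlation stay weak, align pulses on the stronger reporter's peaks and average the other channel. That can reveal consistent recruitment which whole-trace correlation misses.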